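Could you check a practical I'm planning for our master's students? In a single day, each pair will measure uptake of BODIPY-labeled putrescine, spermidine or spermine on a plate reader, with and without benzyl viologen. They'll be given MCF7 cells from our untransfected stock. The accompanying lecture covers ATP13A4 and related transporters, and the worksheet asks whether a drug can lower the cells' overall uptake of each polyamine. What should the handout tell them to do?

Your design suits the question. I would swap the inhibitor for MGBG if the class were using MCF10A cells overexpressing ATP13A4, because benzyl viologen has no detectable effect on their uptake. In untransfected MCF7 cells, however, it reduces uptake of all three probes.

Have the students treat equally seeded replicate wells with 1 mM benzyl viologen or vehicle for 90 minutes. They should then add their polyamine at 1 µM for 2 hours, leaving some wells of each treatment unlabeled as blanks. After washing, they read fluorescence, subtract the matching blank and correct for cell number. Each pair can report treated uptake as a percentage of vehicle uptake, alongside a viability count from parallel wells.

Start the pretreatment on the morning of the class, since leaving the drug on for long periods damages the cells. In the model answer, say that overall uptake falls and that this does not single out ATP13A4 or any other transporter. Keep benzyl viologen in the handout.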